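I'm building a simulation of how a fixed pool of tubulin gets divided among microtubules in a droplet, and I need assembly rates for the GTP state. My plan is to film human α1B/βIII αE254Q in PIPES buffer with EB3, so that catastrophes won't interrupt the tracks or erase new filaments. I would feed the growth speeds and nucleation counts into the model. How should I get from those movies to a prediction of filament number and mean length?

Change the protein before you film, because your predictions will inherit its kinetics. Pure αE254Q nucleates almost three times as fast as wild type and elongates about half again as fast. Nucleation is inflated more than growth, so the model would tend to divide the pool into too many short filaments. Rescaling time cannot correct both errors.

Use one part αE254Q to four parts αE254N, which brings both rates essentially back to wild type. For seeded movies, combine 2 µM Q, 8 µM N, 1 mM GTP and 40 nM fluorescent EB3 in your PIPES buffer. Take plus-end speeds from kymograph slopes. In seed-free reactions at the same ratio, count new filaments per unit volume per unit time, before much tubulin is consumed.

Since your pool will run down, repeat at lower total concentrations with wild type alongside. Have the model create and extend filaments at the measured rates while subtracting polymer from the pool. Mean length is total polymer length divided by filament number. Run those predictions with the rates from the 1:4 mixture.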